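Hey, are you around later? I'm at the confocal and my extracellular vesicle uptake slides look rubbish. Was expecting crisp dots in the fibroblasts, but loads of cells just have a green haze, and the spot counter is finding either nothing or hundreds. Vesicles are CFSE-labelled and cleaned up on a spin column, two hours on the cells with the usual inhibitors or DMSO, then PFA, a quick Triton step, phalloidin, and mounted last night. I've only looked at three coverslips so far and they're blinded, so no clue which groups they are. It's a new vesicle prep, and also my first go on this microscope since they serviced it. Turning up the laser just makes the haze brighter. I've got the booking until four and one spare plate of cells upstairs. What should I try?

Try some of your spare cells live, without Triton. My first suspect is leftover free CFSE in the new prep, which labels the whole cytoplasm. Next is Triton extracting vesicle signal, then changed microscope settings.

1. Start the cells now, in something you can image. Give separate wells vesicles, nothing, and a dye-only mock put through the same column, if you can make one quickly. Allow two hours, or one if time is tight, and save some wells.

2. Meanwhile, check for 488 nm excitation, collection around 500 to 550 nm, a pinhole of 1 Airy unit and sequential scanning. Crisp phalloidin means the optics are probably fine.

3. Wash and image the spare cells at identical settings. Haze with the mock points to free dye, so clean the vesicles again, ideally by size exclusion. Equal haze in untreated cells means you're amplifying autofluorescence, so check the prep's concentration and labelling.

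4. If you see dots live, fix and compare with and without Triton. If it erases them, leave it out and outline cells with far-red wheat germ agglutinin.

While you wait, image the remaining coverslips, still blinded, since those three could simply be inhibited samples. Ignore the counter for now, as it's probably counting noise, and set its threshold on the controls later.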